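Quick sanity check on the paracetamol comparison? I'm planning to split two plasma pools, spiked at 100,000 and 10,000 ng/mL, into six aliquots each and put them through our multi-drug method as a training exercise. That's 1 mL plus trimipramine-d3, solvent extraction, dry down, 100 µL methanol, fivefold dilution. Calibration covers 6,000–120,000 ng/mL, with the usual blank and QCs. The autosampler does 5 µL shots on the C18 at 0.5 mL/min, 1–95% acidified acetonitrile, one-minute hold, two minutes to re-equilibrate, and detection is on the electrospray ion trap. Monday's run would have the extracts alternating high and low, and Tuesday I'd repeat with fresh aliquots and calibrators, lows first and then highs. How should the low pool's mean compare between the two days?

The systematic difference I see is that Monday's lows each follow a high, so I'd consider carryover first. At full recovery, a high extract contains 200 µg/mL and puts 1 µg on the column, against 0.1 µg for a low. That is a heavy load, but the pools are only tenfold apart. To raise a low by 5%, I'd need 0.5% of the previous injection to reappear. Paracetamol is small, polar and essentially neutral here, elutes early from C18, and should wash out well before the gradient finishes. I'd roughly expect 0.1% carryover or less, adding at most about 100 ng/mL, or 1%.

I also wonder about trimipramine-d3, which will track paracetamol's extraction and ionisation poorly, especially at loads that may compress the electrospray response. That could add scatter, but each day has its own calibrators, the low pool is within range, and nothing makes this favour one injection order.

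So I'd expect the low pool's means to agree, both near 10,000 ng/mL, within ordinary between-day variation of roughly 5–15%. Alternating with the highs should cause no discernible increase on Monday, and the plan is fine as it stands.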